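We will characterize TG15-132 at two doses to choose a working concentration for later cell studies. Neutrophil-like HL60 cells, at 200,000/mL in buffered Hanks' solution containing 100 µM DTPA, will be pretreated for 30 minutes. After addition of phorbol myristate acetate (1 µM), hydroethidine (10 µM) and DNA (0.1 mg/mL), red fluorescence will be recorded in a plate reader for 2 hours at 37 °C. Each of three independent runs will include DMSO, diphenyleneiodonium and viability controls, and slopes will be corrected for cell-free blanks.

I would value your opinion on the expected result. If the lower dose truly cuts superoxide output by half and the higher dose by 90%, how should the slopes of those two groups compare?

Hydroethidine detection is best defined in clean superoxide-generating systems, where the probe meets the radical directly, remains in excess and has few other oxidants. Your cells come reasonably close. Phorbol-stimulated HL60 cells release a strong burst into the medium, DTPA suppresses metal-catalysed side reactions, and the added DNA enhances the fluorescence of the 2-hydroxyethidium formed there.

One difference is that these cells contain myeloperoxidase and other haem proteins, which can oxidise hydroethidine to products including ethidium, whose fluorescence overlaps. However, the peroxide driving that chemistry comes mostly from Nox2 and falls with inhibition too. What would distort the comparison is a background independent of Nox2, which cell-free blanks would not fully remove. A background equal to 10% of the uninhibited Nox2 signal would turn a fivefold ratio into threefold, but your diphenyleneiodonium wells measure this floor and let you subtract it.

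The other question is whether 10 µM probe is enough. At a rough output of a few tenths of a micromolar superoxide per minute, with about two superoxides used per fluorescent product, the uninhibited wells could consume much of it within two hours. Early depletion should be modest, though, and would show as curvature. Spontaneous dismutation also competes slightly more at high flux, but at this cell density I would expect only mild compression of the differences.

The lower-dose slope should therefore be about five times the higher-dose slope, with the groups at roughly 50% and 10% of DMSO after subtracting the diphenyleneiodonium slope. Fit the early linear phase following the activation lag. The measured ratio may be a little under five, and it will be sensitive to error in the small higher-dose slope, so the percentages of control are the better basis for choosing your concentration.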